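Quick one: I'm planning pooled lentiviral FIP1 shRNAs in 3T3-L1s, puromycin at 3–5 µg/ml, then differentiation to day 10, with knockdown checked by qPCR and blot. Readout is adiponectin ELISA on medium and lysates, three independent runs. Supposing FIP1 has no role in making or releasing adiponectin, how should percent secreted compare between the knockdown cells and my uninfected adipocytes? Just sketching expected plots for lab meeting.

If this experiment gave you a wrong answer despite convincing qPCR and blots, the likeliest cause would be the history of the cells. Your knockdown cultures will have experienced virus, hairpin expression, puromycin and probably extra passaging, while the uninfected cultures will not. Confirming that FIP1 is gone cannot reveal what those steps did, and three runs would reproduce any systematic effect.

The most credible route is poorer differentiation, since 3T3-L1s are sensitive to their handling. That could noticeably lower the amount of adiponectin. However, percent secreted is medium divided by medium plus lysate, so having fewer adipocytes, or less adiponectin in each, largely cancels out. A culture that makes half as much and releases it with the same kinetics gives the same percentage. Undifferentiated cells contribute almost nothing to either measurement.

To move the ratio, the procedure would have to change how the producing cells retain or release adiponectin, or make them leak. That is possible with markedly immature or stressed cells, but acute infection and selection effects should have largely subsided by day 10, and pooling averages out integration-site effects. Persistent hairpin toxicity or an off-target effect could remain, although neither gives a reason to expect a large shift in a particular direction.

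For lab meeting, draw percent secreted as about equal in knockdown and uninfected adipocytes, allowing that absolute amounts in both medium and lysate may be lower after transduction. I would add a non-targeting hairpin pool, infected and selected alongside, and draw it at the same height. That is the comparison you would need before attributing any observed difference to FIP1.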